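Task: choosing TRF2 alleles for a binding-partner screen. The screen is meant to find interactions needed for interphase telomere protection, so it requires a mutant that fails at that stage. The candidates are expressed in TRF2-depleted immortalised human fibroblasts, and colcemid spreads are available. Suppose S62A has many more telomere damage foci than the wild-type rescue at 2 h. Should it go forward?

Do not select it on that count. In this system, Ser62 mutants keep telomeres protected in interphase even though metaphase foci appear after just 2 h of colcemid. A fixed spread cannot date a focus.

Stain untreated cultures of every candidate and score γH2AX at telomeres in interphase nuclei, alongside wild-type rescue and unrescued depleted cells. The latter show that you can detect failure. List the 2 h and 24 h spread counts individually beside these scores. Send an allele to the screen only if its nuclei show the defect.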